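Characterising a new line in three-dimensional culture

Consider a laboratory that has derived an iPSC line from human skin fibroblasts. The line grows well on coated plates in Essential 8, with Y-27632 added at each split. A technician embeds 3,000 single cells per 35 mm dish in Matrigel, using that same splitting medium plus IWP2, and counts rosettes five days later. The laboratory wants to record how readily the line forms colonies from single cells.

These counts probably understate the line's ability. Y-27632 protects dissociated cells on a flat surface, but many still die when scattered through a gel in Essential 8, which contains no albumin. Supplying albumin together with the inhibitor brings survival to roughly that obtained with 10% CloneR. Repeat the assay as follows.

1. Dissolve 100 mg human or bovine serum albumin in 10 mL complete Essential 8, giving 1%, and filter-sterilise.
2. Add 10 µL of 10 mM Y-27632, giving 10 µM. Add 10 µL of 2 mM IWP2, giving 2 µM, to suppress mesodermal differentiation.
3. Suspend 3,000 cells in 100 µL of this medium and mix with 100 µL Matrigel.
4. Allow 30–60 minutes at 37°C for setting, then cover with 3 mL of the same medium.
5. Withdraw albumin after 24 hours, retaining both inhibitors.
6. On day 5, calculate percentage efficiency as 100 × colonies / cells seeded.

The benefit has not been consistent across laboratories. Measure it in each new line by comparing Y-27632, albumin, both together, and CloneR in triplicate.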